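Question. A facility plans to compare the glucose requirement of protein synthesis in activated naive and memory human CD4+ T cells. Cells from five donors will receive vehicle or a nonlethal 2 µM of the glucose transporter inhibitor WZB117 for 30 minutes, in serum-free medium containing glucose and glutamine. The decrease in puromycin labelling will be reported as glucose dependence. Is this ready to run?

Model answer. The score comes from subtraction under one inhibitor at one dose. Whenever an inhibitor touches a second process feeding the outcome, such a score blends the two. Thus aminooxyacetate, intended to curb bacterial sulfide production, can increase release, probably because it blocks sulfide consumption as well.

Protein synthesis uses ATP from both glycolysis and respiration. A respiratory effect could inflate the score, and make whichever subset relies more on mitochondria appear hungrier for glucose.

The plan is therefore not ready. In activated CD4+ cells, WZB117 can reduce respiration from 1 µM, probably off-target, without fully stopping glycolysis until about 100 µM. Since laboratories report differing results, titrate that range in both subsets. Measure oxygen consumption for 25 minutes with glutamine but no glucose, then acidification after adding 1 g/L glucose. A usable dose must strongly inhibit glycolysis while respiration and viability match vehicle. If none does, as is likely, score dependence by glucose withdrawal and add-back.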